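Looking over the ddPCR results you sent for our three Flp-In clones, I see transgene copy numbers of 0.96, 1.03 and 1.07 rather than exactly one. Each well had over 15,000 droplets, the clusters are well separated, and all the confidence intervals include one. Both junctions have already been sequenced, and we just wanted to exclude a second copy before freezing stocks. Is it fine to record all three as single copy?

Yes, record all three as single copy. Values of 0.96, 1.03 and 1.07 are ordinary measurement scatter around one, and a second copy would read close to two. With good droplet counts, clean clusters and both junctions sequenced, you have what you need. Put the values, confidence intervals and reference assay in the clone records, and go ahead and freeze your stocks.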